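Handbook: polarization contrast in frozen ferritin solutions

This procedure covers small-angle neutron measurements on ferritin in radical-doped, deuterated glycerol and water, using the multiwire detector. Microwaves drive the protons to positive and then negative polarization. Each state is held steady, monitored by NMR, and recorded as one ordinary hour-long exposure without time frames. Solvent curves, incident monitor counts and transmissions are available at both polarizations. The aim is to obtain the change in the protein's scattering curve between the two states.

1. Confirm the acquisition mode. Wire detectors can add a modulation locked to repeating time frames, which corrupts tiny cyclic signals and calls for an identically cycled blank. These exposures have no frame cycle, so ordinary reduction applies.

2. Divide each exposure by its monitor counts and measured transmission, because flux drifts and attenuation depends on polarization.

3. Average radially and subtract solvent at the corresponding polarization, because its incoherent background also changes.

4. Subtract the negative-state curve from the positive-state curve to obtain the change in ferritin scattering.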